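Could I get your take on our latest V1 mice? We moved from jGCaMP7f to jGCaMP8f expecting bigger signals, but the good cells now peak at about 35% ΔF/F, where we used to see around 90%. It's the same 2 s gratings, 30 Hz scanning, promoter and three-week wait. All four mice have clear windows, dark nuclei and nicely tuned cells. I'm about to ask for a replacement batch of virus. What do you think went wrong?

Probably nothing went wrong, and I'd hold off on the replacement. With 2 s gratings at 30 Hz, expect jGCaMP8f to peak at roughly 0.4 times 7f, so your 35% is about right. Its single-spike response is larger, but it decays much faster, so the signal probably accumulates less during a grating, and brief peaks fall between frames. Dark nuclei and good tuning in all four mice suggest healthy expression.

For reassurance, run an old and a new session through identical baseline and neuropil processing, then compare trial-to-trial reliability and the fraction of tuned cells. Look at unsmoothed traces too, since filtering chosen for 7f can flatten 8f's brief peaks. If those measures hold up, carry on with these mice, replacing any inherited ΔF/F cutoff with a statistical test against baseline.

If you need larger signals more than speed, order jGCaMP8s, which should roughly double your old peaks, or 8m to roughly restore them. Faster scanning may not close the gap, and another batch of 8f would most likely look the same.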